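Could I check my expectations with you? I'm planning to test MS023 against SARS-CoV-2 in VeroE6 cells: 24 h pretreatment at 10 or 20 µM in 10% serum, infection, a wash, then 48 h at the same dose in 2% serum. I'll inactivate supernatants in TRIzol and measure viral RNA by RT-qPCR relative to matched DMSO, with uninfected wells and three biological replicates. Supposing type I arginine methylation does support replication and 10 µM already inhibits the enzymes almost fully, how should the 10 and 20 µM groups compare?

My first expectation is that both doses lower viral RNA relative to DMSO, and by about the same amount. If 10 µM already inhibits the type I enzymes almost fully, doubling it leaves very little extra activity to remove. Both groups also get the same 24 hours of pretreatment for existing methylated proteins to turn over, and newly made viral proteins meet inhibited enzymes in either case.

What could upset that? I do wonder about three days in the drug, because fewer or sicker cells would release less virus, and 20 µM could then look more antiviral than 10 µM. For that to change the picture, though, the higher dose would have to cost you a substantial share of the monolayer or its capacity to make virus. MS023 is a fairly selective inhibitor, and its effects on growth generally build slowly over days. VeroE6 cells are robust, and for the two days that they are producing virus they will be in 2% serum, presumably near confluence, where the controls are not dividing much either. Any slowing caused by inhibiting the enzymes themselves would also be shared by both doses. Even a 20% difference in cell number would, to a first approximation, shift the result by only about a third of a PCR cycle, which is within ordinary scatter between infections. The drop in serum could raise the free drug concentration somewhat, but that just moves both groups further onto the plateau.

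So I would stay with the straightforward expectation. The 10 and 20 µM groups should both sit below DMSO and close to each other, with 20 µM perhaps slightly lower. How far they fall depends on how much replication relies on methylation, so it need not be near zero. A flat response between these doses is what saturating the target predicts.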